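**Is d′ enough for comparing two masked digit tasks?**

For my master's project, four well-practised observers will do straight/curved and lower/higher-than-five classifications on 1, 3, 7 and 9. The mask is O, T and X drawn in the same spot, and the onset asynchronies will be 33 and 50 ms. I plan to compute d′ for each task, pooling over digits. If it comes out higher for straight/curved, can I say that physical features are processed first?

**Accepted answer**

Not from that alone. You will probably get the difference, since bias-free sensitivity measures don't remove it. With your mask, 1 and 7 attract more errors than 3 and 9. They share a response in your shape task and have opposite responses in the other. The leading explanation, only partly tested, is that an apparently empty display gets called "straight". Shape could also be decidable from less information.

Widen the design to about seven asynchronies between 8 and 100 ms, and include a present/absent task with half blanks. Budget 100 trials per task per asynchrony, or three hours per observer.

Then fit individual hit and false-alarm rates:

s = 1−exp(−(asynchrony/α)^β)

P(correct) = s + (1−s)g

Here s is the probability of seeing the item, and g is that of guessing its answer, from one guessing rate per task. Crucially, α varies by digit but not by task. Blanks take their own α, and everything shares β.

Compare this with a version using one α per task. If the digit version is over 10 lower in AICc, say that visibility could explain your gap, with an additional task effect still possible. Failing that, report the difference without explaining it.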